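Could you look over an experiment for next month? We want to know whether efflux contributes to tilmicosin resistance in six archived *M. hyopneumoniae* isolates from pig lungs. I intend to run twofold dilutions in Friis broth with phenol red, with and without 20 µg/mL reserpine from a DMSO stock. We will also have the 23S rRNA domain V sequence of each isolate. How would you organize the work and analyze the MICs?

A quick run at 20 µg/mL could credit efflux for an MIC drop that really reflects poor growth. That addition inhibits *M. hyopneumoniae* without any antibiotic, and a well that stays red looks the same whatever held it back. The likely culprit is reserpine, although a solvent effect remains possible. Build the experiment around 5 µg/mL, which allows normal growth.

1. Check your isolates first, because these effects are established for the ATCC 25934 lineage in a single medium. Inoculate replicate tilmicosin-free cultures at 10⁶ CFU/mL with 5, 10 and 20 µg/mL reserpine. Add matching DMSO controls, untreated culture and sterile broth.

2. Compare colors when the untreated culture turns, at roughly 48 hours. If only reserpine wells are behind, reserpine is responsible, and you should take the highest dose that keeps pace. If DMSO wells are behind too, reduce or replace the solvent and repeat. If none are behind, 20 µg/mL is acceptable.

3. Confirm normal growth at the selected dose with daily colony counts for 96 hours.

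4. Measure tilmicosin MICs with and without reserpine, using 5 µg/mL unless the check supports another dose. Match the DMSO across both series.

5. Include antibiotic-free reserpine, DMSO-only and untreated wells for each isolate. Read its MICs only if these change color together.

6. Divide the MIC without reserpine by the MIC with it. A reproducible ratio of at least four points toward efflux, though it does not demonstrate transport.

7. Set each ratio beside the domain V sequence. Resistant strains with no detected mutation can drop a hundredfold or more. Mutants may stay put, or drop about fourfold and remain highly resistant, and both mechanisms can occur in one strain.

Whether 5 µg/mL gives the whole shift is unsettled. Report unchanged isolates as "no shift at this dose" and those with repeatable drops of fourfold or more as "consistent with efflux."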